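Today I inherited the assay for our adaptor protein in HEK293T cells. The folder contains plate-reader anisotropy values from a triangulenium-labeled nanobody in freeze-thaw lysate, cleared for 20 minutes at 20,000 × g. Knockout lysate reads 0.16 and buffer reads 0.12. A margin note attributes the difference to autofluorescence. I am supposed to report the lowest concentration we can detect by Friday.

A limit calculated now could pass off removable background as the assay's floor. Spinning leaves DNA and RNA dissolved, and they are my first suspects for slowing this long-lifetime probe.

I'll split fresh EDTA-free knockout lysate containing 5 mM MgCl2, hold both halves at 37 °C for 90 minutes, and give only one Benzonase. Any difference after spinning is nuclease-sensitive background, though it won't prove viscosity is responsible. Once further digestion changes nothing and a blot shows the adaptor survives treatment, I'll calculate 3.3σ/slope from digested blanks and standards. Autofluorescence gets tested if an offset remains.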